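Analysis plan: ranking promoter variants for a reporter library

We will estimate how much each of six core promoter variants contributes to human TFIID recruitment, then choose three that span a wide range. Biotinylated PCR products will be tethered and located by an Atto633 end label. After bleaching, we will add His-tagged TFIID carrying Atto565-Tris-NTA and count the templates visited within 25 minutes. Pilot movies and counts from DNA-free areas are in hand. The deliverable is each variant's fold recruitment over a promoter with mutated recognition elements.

Ratios will come from templates whose mapping dye has been cut off. Atto633 has been reported to attract Atto565-Tris-NTA, producing false visits precisely at DNA positions. DNA-free areas miss these, and bleaching leaves remnants attached.

With true bound fraction p and independent artifact fraction a, we would observe p + (1 − p)a. A hypothetical a of 0.2 shrinks a tenfold contrast, 40% versus 4%, to about twofold, distorting our choice of range.

1. Remake templates with a unique NdeI site about six bases from the labeled primer's 5′ end.
2. Load and map each variant and the control sequentially in one field, with fiducial beads and minimal bleaching.
3. Digest in darkness, without moving the stage, for a time sufficient for spot loss to plateau.
4. Wash, reimage, correct drift, and exclude spots still fluorescent.
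5. Add TFIID and calculate ratios from binding at the saved positions.

Staining a spare digested chamber will confirm DNA retention. Because the evidence for sticking is qualitative and covers one dye pair on one surface, we will compare cut and uncut controls with labeled protein and free label, dropping digestion if they agree.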